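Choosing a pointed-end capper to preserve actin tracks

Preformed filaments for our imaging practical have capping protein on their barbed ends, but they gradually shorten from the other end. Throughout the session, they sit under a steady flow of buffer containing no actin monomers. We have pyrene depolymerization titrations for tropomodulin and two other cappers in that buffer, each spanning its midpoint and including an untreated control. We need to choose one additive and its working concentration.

Depolymerization data can mislead when they are used to infer affinity or the ability to block growth. These tracks have no monomer supply and can only shrink, so the existing titrations measure exactly the activity we need. Analyze them as usual.

1. Fit each decay to a single exponential and divide its rate by the untreated rate. This puts all three proteins on one scale.
2. Fit the relative rates to r = 1 − A·c/(K + c), taking c as capper concentration. A shows how much loss can be prevented, and K is the half-maximal inhibitory concentration.
3. Pick the protein with the lowest predicted r at a dose you can afford. This is the main decision, because a low K is of little use if the tracks still shorten quickly at saturation.
4. Use about ten times K, which gives roughly 90% of that protein's maximal protection.
5. Keep it in the flowing buffer, so that molecules leaving the ends are replaced.
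6. Image a few tracks at the start and finish of a session to confirm that they last long enough.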